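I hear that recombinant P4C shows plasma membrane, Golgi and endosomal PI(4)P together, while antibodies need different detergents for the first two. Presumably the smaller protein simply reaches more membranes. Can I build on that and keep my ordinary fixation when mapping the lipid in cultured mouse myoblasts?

Signal requires both preserved lipid and reagent access. Your argument assumes that size alone changed the outcome, but those patterns come from separate experiments, so probe, cells or processing could be responsible.

Therefore transfer the entire protocol. Its core is 20 minutes in 4% paraformaldehyde/0.2% glutaraldehyde added at 37°C, quenching, 45–60 minutes on ice with 500 nM probe, 0.5% saponin and 5% BSA in PIPES buffer, cold washes and post-fixation. Three-pool coverage is established in HeLa cells, so replace your ordinary fixation and verify each pool in myoblasts before mapping.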